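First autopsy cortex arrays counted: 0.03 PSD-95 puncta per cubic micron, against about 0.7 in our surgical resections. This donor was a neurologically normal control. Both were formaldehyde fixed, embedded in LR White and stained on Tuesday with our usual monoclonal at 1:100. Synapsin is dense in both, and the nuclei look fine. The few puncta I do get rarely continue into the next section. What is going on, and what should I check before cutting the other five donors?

My best bet is that your monoclonal cannot recognize its epitope in the autopsy tissue. A twentyfold drop in a normal control with dense synapsin is not credible synapse loss. Real puncta usually span two or more 70 nm sections, so your remaining counts are probably mostly background. Tuesday's good surgical staining largely clears the vial and staining run.

Check the clone first. The widely used K28/43 labels surgical cortex well in LR White but can give almost no specific signal in identically processed autopsy cortex, possibly because its epitope changes after death. If that is yours, try its sibling K28/77, or else K28/74 or K28/37, which can label both.

Check the fixation records too. Resections usually get hours in fresh formaldehyde, whereas autopsy samples may spend days to years in formalin, which particularly masks proteins in the crowded postsynaptic density. Another possibility is degradation from a long postmortem interval, slow cooling or agonal acidosis. Synapsin and nuclei can look fine in either case. Also confirm that the resin cured no hotter than about 55 °C.

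Using spare ribbons from this donor and a resection, compare a few dilutions of the new clone with your monoclonal at 1:50, overnight at 4 °C. Co-label with synapsin and an independent postsynaptic antibody, such as rabbit anti-PSD-95 or Homer1. Judge success by puncta that persist across sections and sit opposite synapsin, excluding lipofuscin. If the new clone works, use it for both groups. It may not recover surgical densities, so confirm any remaining difference with a second clone.

If the alternatives also fail, compare no treatment with retrieval in Tris-EDTA, pH 9, starting at 90 to 95 °C for 10 minutes. Dry ribbons well onto coated coverslips, since heat can lift sections. Include a retrieved control without primary, because retrieval can raise background. Rescue points to masking. Otherwise, suspect broader damage, and use EM to see whether the densities survive.

Hold off on full arrays from the other five until you have their fixation times, postmortem intervals and brain pH. A clone may not suit every donor, so test a short ribbon from each, best preserved first, beside a surgical control. If staining stays poor, request briefly fixed tissue or report synapsin density alone, comparing only among matched autopsy donors.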